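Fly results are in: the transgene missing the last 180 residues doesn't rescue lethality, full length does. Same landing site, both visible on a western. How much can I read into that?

You can reasonably conclude that this truncated protein can't support viability in this assay. The shared landing site, working full-length control and western remove the usual objections. You can't yet say that the tail itself is required or has a specific activity, because a detectable protein can still be scarce, misplaced or misfolded.

I'd check the amount first, since "visible" can hide a severalfold difference. Run a dilution series of both extracts at a stage before the mutants die, using a tag or an epitope that both proteins retain, and make sure you aren't detecting endogenous protein. If the truncation is low, try two copies. Rescue would then suggest that the tail mainly affects abundance or efficiency.

Next, stain the relevant tissue, and if the truncation is mislocalized, see whether adding an appropriate targeting signal restores rescue. Also look at the endpoint on an AlphaFold model. If it falls inside a domain, remake it in the preceding linker so that the whole domain goes. A leftover piece can disable the rest of the protein, so a longer deletion sometimes works where a shorter one fails. This is less of a concern if you cut in a linker or disordered tail. Retained binding to a known partner would be good evidence that the rest folds.

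For the genetics, score enough progeny that you would have expected at least 50 to 100 rescued adults from the balancer sibling counts. Test a second independent line if you have one, ideally with the allele over a deficiency, to exclude a stray lethal on the transgene chromosome. Compare the lethal stage with that of the mutant alone, too. Later death means partial function, while earlier death, or a phenotype in heterozygous siblings, suggests that the truncation interferes.

For now, I'd write that "a transgene lacking the C-terminal 180 residues produced detectable protein but failed to rescue lethality." If levels and localization hold up, follow with two or three smaller deletions that respect domain boundaries, or alanine substitutions in conserved motifs, at the same landing site.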